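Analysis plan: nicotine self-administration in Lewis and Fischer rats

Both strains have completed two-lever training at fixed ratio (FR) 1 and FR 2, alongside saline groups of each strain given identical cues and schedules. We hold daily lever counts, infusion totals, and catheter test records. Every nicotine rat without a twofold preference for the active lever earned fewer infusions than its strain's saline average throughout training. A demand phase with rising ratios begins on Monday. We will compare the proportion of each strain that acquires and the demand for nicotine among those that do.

Removing failures after FR 2 can exaggerate a strain difference when some of them take substantial drug while pressing both levers. Such rats may discriminate once infusions cost more, so they should be advanced and counted as late acquirers if they do. Here, every rat lacking a lever preference took less than the saline average. None is a candidate for that route, and we will use the usual classification at the end of FR 2.

1. We will exclude rats with failed catheters from both the numerator and the denominator.
2. From session three onward, we will average each rat's active presses, inactive presses, and infusions over a rolling three-session window.
3. For each strain and window, we will calculate the upper 95% confidence limit of saline infusions as mean + t × SD/√n, where n is the number of controls and t has n − 1 degrees of freedom. A published cutoff might not reflect how much rats press without drug in our chambers.
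4. A rat will qualify when its infusions exceed that limit and its active presses average at least twice its inactive presses in the same window.
5. Qualifying rats will enter the demand phase. The remainder will stop and be counted as non-acquirers. The intake limit will not be applied during demand, because consumption falls as price rises.
6. We will report the proportion acquiring in each strain after FR 1 and after FR 2, and compare strains with Fisher's exact test. Demand estimates will come from the qualifying rats.

As checks, we will tabulate which criterion each non-acquirer missed and compare intake both in all rats and in acquirers alone. We will also score the saline rats against both criteria to gauge false positives, since an individual can exceed a confidence limit for the mean.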